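Blue stain outlines the vessels of a mouse brain a day after β-galactosidase is injected into its ventricles, but hippocampal neurons remain blank. They stain by about 48 hours, possibly because the enzyme travels slowly through tissue. Next-day collection would suggest failed delivery.

In general, a schedule fitted to the quick stage of a process can hide the slow stage altogether.

**Exercise**

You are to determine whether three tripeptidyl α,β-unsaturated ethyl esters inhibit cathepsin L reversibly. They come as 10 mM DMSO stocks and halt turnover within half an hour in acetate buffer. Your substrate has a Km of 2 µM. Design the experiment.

**Solution**

Halted turnover, like stain around vessels, shows only that the quick stage has occurred. Permanent inactivation, like arrival in neurons, may follow much later, probably through slow covalent bonding. Testing early would bias you towards "reversible".

With these mild electrophiles the gap can be hours, so progress curves are no guide to preincubation time. Hold 100 nM enzyme with 500 nM ester for 1 hour and for 12, then dilute 100-fold into 10 µM substrate. Divide each final rate by that of an equally aged vehicle control, since fresh enzyme would exaggerate inactivation. Recovery declining towards zero suggests slow irreversible inhibition. Report reversibility, over the period tested, only when recovery stays substantial and stable.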